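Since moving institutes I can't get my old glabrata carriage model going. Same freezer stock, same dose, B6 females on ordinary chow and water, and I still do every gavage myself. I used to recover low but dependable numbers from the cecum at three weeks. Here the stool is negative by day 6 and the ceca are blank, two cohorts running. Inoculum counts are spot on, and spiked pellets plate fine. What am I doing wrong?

Probably nothing. Your checks cover the inoculum and plating, so the clearance is likely real. Untreated B6 females can carry glabrata for three weeks in one facility and clear it within days in another. The reason isn't known, but my best bet is that the new mice carry gut bacteria that exclude it more effectively. I'd consider these causes in order:

- The microbiota varies between vendors, barrier rooms and facilities. Order from your exact old source, which also matches the B6 substrain. If the old mice were bred in house, ask about importing animals or their feces.
- Ordinary chow and water differ between institutes. Get the old diet's name, whether it was autoclaved or irradiated, and whether the water was acidified or chlorinated, then match them.

To separate these, run about five mice each from the old and current sources on both the old and current chow and water. Add a few current mice on penicillin (1,500 U/mL) and streptomycin (2 mg/mL) in the water, from four days before gavage onward, with protocol approval. High counts there would show that your stock still colonizes. House the groups separately, since sharing cages mixes their flora. Undiluted stool homogenate at days 6 and 10 should give an early answer, and plating the whole cecal homogenate at three weeks will catch sparse carriage. Adopt a condition only if most mice are still positive then.

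If matching fails, try a short antibiotic course before gavage only. Continuous antibiotics, such as ampicillin at 1 mg/mL in the water, are more dependable, but give much higher burdens, and either approach changes your model from carriage in an undisturbed gut.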